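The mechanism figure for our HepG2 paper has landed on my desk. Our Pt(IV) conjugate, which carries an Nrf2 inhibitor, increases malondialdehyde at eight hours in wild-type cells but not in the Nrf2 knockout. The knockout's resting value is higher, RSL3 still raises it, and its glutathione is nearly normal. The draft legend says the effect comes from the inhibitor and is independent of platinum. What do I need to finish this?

That legend assumes both lines unpack the conjugate equally well. Unpacking takes reduction, and an Nrf2 knockout may import less cystine and reduce it more slowly. I'd get the same flat bar, even with a high baseline and working RSL3. Nearly normal glutathione doesn't reassure me, because protein cysteines could be doing the job.

So my priority is measuring what each line receives. At 2, 8 and 24 hours I'll collect total platinum for uptake and DNA-bound platinum over total for release. Equal uptake with less release would mean an activation defect. If both match, I can argue for Nrf2 dependence.

I'll also repeat the malondialdehyde assay with vehicle and matched doses of conjugate, cisplatin, inhibitor and the two free drugs together. Cisplatin needs no reduction, so if it works in the knockout, I'll suspect the conjugate's entry or activation.

The literature is split on glutathione's role, so I'll repeat the platinum measurements in wild-type cells given buthionine sulfoximine. For now, my legend will read, "The response was absent in knockout cells."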